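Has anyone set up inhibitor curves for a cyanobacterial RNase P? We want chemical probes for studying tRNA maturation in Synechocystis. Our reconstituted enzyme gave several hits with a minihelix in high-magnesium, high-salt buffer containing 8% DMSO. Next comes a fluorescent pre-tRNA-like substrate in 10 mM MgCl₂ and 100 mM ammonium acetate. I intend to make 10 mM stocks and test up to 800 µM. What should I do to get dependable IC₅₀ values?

Find out how much DMSO the new reaction accepts before you make those stocks. Your screen cannot tell you, because tolerance depends jointly on enzyme, substrate and buffer. A bacterial RNase P that copes with 30% on a minihelix at high ionic strength may cope with only 2% on a more natural substrate with less magnesium and salt. Weaker RNA folding or binding might explain this, but that is unproven. The evidence covers few enzymes, so expect trouble at 8% and measure it for yours.

Set up the new substrate in the new buffer with 0, 0.5, 1, 2, 5, 8 and 10% DMSO. For each, calculate initial rate / solvent-free initial rate. Your usable range is where the answer remains about one.

Compare that range with what dosing demands, which is 100 × highest dose / stock concentration. For you, that is 100 × 0.8 mM / 10 mM, or 8%. If activity is intact there, stay with DMSO. If it holds only to 2%, you need either 40 mM stocks or another solvent. Try dissolving fresh powder in PEG 200, with 10% in the reaction as a starting point. Make sure the compounds stay dissolved, and give PEG its own tolerance series.

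Next, record a time course in whichever solvent you choose, and take readings from its linear portion. Always include wells with no solvent. Percent-of-vehicle plots can look respectable even when the vehicle has removed most of the activity.

Finally, run products on a denaturing gel to establish that the fluorescence reports real cleavage and real inhibition. Before calling anything a probe, show that it binds the enzyme and displaces substrate in a dose-dependent way, and check for binding to the substrate RNA alone. Potencies may rise or fall considerably from those in your screen.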